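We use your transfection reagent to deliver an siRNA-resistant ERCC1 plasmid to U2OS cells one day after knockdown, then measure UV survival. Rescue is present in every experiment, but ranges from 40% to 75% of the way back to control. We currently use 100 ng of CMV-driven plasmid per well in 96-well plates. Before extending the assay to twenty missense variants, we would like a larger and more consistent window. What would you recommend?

I'd move to stable, inducible expression, because variable transfection probably limits your rescue, with untransfected cells remaining UV sensitive.

1. Make single-site Flp-In T-REx U2OS pools, or lentiviral pools at an MOI below 0.3. Titrate doxycycline to roughly endogenous ERCC1 levels, since overexpression can hide mild defects.
2. Induce before knockdown, which helps preserve its partner XPF, and irradiate 48 to 72 hours after siRNA. An ERCC1 knockout background should widen the window further.
3. Test about 2 to 15 J/m² UVC with the medium removed, and choose the dose giving the best separation.
4. Normalise to unirradiated wells, include wild type and empty vector on every plate, and blot each variant.

To stay transient, try 25, 50 and 100 ng with co-transfected GFP, and score only green cells. If wild-type rescue stays partial even in expressing cells, check whether XPF is low and try co-expressing it, though extra XPF may mask unstable ERCC1 variants.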